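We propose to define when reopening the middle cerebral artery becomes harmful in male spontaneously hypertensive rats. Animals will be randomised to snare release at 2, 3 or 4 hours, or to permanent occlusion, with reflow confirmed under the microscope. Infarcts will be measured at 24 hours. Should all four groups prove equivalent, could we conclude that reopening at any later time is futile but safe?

Review. The inference runs from several delays and "never" to all the delays in between. It assumes that the outcome cannot rise and come back down across that gap. Yet "never" omits the act of reversal altogether, so it places no limit on what a late reversal might do, and agreement among early points doesn't supply one.

Your groups could show that reflow gives no net benefit or harm from 2 to 4 hours. Calling later release safe could understate its damage, and encourage others to omit a control that they need.

Equivalence is just what I would expect at your times, but in this model release at 6 hours can produce infarcts about 1.5 times the permanent size. Blood leaking through an injured barrier may be responsible. The evidence is limited and inconsistent between laboratories, so please test it directly. Add a 6-hour group, and pilot 5 hours and any later time you wish to discuss, since the curve there is unknown. Measure all groups 24 hours after occlusion onset, using indirect volumes with swelling reported separately. Restrict your conclusion to the release times tested and to that endpoint.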